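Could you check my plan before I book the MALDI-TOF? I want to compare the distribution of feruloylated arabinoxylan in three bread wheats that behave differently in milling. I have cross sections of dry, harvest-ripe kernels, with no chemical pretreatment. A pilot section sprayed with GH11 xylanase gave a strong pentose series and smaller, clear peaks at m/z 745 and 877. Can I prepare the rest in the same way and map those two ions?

Yes, go ahead with xylanase alone. Those ions become misleading in young grain, where heavily acetylated arabinoxylan yields fragments at m/z 743 and 875 whose M+2 isotopes cover the weak ferulate peaks. Such tissue needs acetylxylan esterase in the digest. Your kernels are all harvest-ripe, and mature wheat does not need that extra enzyme for ferulate detection.

Desalt the xylanase into water and spray it finely, starting at about 5 U/mL and 0.3 µL/mm². Incubate the slides for three hours at 40 °C in saturated humidity. Give every section the same amount of an internal standard, such as xyloglucan heptasaccharide, and use DHB with equimolar dimethylaniline for an even matrix coat.

Map 745 and 877 as the sodium adducts of feruloylated oligomers with four and five pentoses. For each tissue region, divide their signal by that of the nonferuloylated oligomers, and compare this ratio among your three wheats. Report it as a relative index, since the two classes ionize differently.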